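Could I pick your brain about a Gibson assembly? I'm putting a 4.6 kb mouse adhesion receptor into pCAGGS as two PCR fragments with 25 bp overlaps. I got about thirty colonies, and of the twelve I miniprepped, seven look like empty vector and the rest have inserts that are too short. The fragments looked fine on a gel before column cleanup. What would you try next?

My best bet is vector carryover combined with too few correct assemblies, so I'd remake the backbone and gel purify everything. First, send two short clones for whole-plasmid sequencing, because their junctions will tell you which fix matters.

1. Uncut or reclosed vector probably explains the empties. Digest 2 to 3 µg for a few hours, with two enzymes if possible, and run a vector-only assembly to measure background. Avoid amplifying pCAGGS, since its GC-rich promoter copies poorly.
2. Short PCR products survive column cleanup and assemble efficiently, even when barely visible. Suspect these if the inserts end at mispriming sites, and cut out the correct bands under blue light.
3. The insert may be toxic or unstable, particularly if you see varied internal deletions. Use NEB Stable or Stbl3 at 30 °C and pick the small, late colonies.

For the repeat, check that the overlaps are unique and match the cut vector ends. Use 50 to 100 ng of vector with a twofold molar excess of each fragment for an hour at 50 °C, then screen about 24 colonies by PCR across the middle junction.

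If that fails, fuse the fragments by overlap PCR and clone by restriction and ligation. Persistent deletions would call for a lower-copy backbone or a recoded gene.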